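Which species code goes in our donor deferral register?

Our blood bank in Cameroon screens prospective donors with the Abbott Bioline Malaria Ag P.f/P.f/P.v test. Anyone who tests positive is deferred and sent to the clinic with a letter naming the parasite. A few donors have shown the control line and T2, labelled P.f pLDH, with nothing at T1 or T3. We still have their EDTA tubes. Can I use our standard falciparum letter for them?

Best answer: Write "malaria positive, species unresolved", and avoid even "probable falciparum". Despite its label, T2 can react with P. malariae and P. ovale, and T2 alone appears to be their usual result on this kit. A falciparum letter could cost a donor with ovale their relapse prevention. Refer these donors for prompt treatment that covers possible falciparum, and send the tubes for four-species PCR. Findings differ between laboratories, and the reaction may be rarer at the low densities typical of donors, so compare your own line patterns with the PCR results.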